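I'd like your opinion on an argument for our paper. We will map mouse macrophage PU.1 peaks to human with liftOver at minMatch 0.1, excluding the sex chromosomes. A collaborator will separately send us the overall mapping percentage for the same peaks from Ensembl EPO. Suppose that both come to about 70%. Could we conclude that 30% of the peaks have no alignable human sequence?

Your argument compares two totals, while its conclusion concerns which individual items were missed. Two imperfect searches can be equally successful and still stumble in different places, because each has its own rules for picking up and rejecting a match. Their agreement on a rate says little about their agreement on members.

With 70% placed by each, the share that both miss could arithmetically be anywhere from zero to 30%. For human and mouse, the chains and EPO each recover many regions that the other loses, even with liftOver as lenient as yours. So 30% would overstate the group, and you would credit too much PU.1 binding to sequence without a human counterpart.

Ask your collaborator for the result for every peak, on assemblies matching yours, with success defined as at least one base aligned to a human base. Join the two lists by peak identifier and make a two-by-two table of placed and unplaced. A peak is non-alignable only if it is unplaced in both. That cell could be something like half the size you had in mind, but the evidence for that ratio is narrow, so count it directly.

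Make sure the doubly placed peaks land in the same locations, and look at gene order around some of the singly placed ones. Then quote the doubly unplaced fraction as "not alignable by either method".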